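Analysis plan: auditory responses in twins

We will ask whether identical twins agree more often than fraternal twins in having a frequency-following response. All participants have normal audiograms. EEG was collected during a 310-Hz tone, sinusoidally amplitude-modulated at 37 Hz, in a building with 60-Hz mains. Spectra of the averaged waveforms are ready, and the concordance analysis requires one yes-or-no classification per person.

Scoring only 310 Hz could make two responding twins look discordant, because some healthy listeners show detectable phase locking only at a sideband (carrier ± modulation frequency). We will therefore test 273, 310 and 347 Hz in everyone, as none is a mains harmonic. A participant counts as responding if power at any target exceeds 4.54 times the mean of 20 neighboring noise bins, corresponding to 0.05/3. Otherwise we will record "not detected." Evidence on sideband-only responses is limited, so we will report how many pairs they affect.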